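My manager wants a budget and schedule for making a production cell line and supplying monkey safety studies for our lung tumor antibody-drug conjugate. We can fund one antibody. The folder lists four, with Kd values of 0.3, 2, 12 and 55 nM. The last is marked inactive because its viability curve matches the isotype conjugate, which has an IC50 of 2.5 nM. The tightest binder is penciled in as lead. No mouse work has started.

This whole budget depends on having the right antibody, and I cannot yet tell which that is. At the isotype IC50, the supposedly inactive clone has an occupancy of about C/(C + Kd) = 2.5/57.5, or 4%. Background killing would have concealed its activity. It might even beat our presumed lead, which could lodge near vessels and be cleared faster through the antigen. The evidence for that is sparse, but checking costs less than remaking a cell line.

I will put a selection stage ahead of the manufacturing commitment. All four stay in if they internalize, conjugate cleanly, and bind specifically when titrated well past Kd. Then I need xenografts with an isotype arm, equal molar doses and loading, and threefold dose reductions until a difference appears. I am allowing seven weeks after dosing for relapse, with tumor IgG staining at one to three days and at least three weeks of serum measurements.

Cell line spending will start once we have a tolerated candidate giving lasting low-dose control. I will also reserve money for a payload change, in case monkeys tolerate it poorly.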